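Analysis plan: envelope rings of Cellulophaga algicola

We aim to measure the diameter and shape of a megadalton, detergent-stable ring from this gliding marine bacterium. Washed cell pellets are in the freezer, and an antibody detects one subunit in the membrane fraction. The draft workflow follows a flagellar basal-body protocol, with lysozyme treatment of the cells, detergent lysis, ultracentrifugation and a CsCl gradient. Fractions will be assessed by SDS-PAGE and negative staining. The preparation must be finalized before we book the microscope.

Lyse in detergent first, and move digestion to the high-speed pellet. We will resuspend that pellet in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA, incubate for 15 minutes at 37 °C, and pellet again before the gradient. In intact cells, poorly accessible peptidoglycan may survive as fragments that tether OmpA-like proteins into particles, which copurify with rings and swamp them. Digesting exposed wall should release these proteins into the supernatant. Because support is qualitative and from one species, we will split one harvest and compare both orders on gels.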